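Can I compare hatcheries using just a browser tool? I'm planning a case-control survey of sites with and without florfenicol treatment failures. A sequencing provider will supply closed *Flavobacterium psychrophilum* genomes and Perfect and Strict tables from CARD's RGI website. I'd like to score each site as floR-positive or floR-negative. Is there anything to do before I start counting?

Have the provider run a known carrier of this species' 413-amino-acid floR variant with identical settings. Despite 99% protein identity, that variant falls just beneath CARD's bitscore cutoff, so the 2023–2024 website labels it Loose. Without nudging to Strict, it never reaches tables like yours.

If the carrier comes back negative, request Loose hits and judge them by identity and alignment coverage. Requiring at least 80% identity and 80–120% of reference length may isolate the real candidates. Cross-check in ResFinder, which lists this variant as an imperfect match. Score no site negative until the control comes back positive.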